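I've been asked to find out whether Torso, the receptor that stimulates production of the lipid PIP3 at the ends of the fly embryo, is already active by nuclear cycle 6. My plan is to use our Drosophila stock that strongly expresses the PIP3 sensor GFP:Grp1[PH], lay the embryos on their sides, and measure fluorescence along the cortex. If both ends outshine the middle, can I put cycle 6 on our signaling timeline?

Not from that alone. Early Drosophila embryos with lots of this sensor have bright poles even when the mother supplies no Torso. What they lose is the normal pattern, a bright anterior and a bright border around a dim posterior gap. My end-to-middle comparison could therefore say "active" with no receptor present.

So I need torso mutant mothers carrying the sensor. I'll image a few of their embryos alongside true wild type, side-on at cycle 6, without touching the settings. If the mutant poles go dark, this view works for our stock.

If they stay bright, I can't yet say what the sensor is sitting on. I'll add a membrane marker to the mutants and reduce PI3K, the enzyme that makes PIP3. A drop relative to the marker would point to real PIP3 made without Torso. If the marker is equally enriched at the poles, I'll divide by it. With neither outcome, I'll try weaker expression or another sensor.

I'll set up the mutant cross today and leave cycle 6 off the timeline for now.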